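Mutate a protease's catalytic residues, watch an effect disappear, and it is tempting to declare that the effect required cutting. For one protease that works within membranes, that reading is wrong. The same residues help it bind and protect an uncut partner, so the mutation removes the shelter together with the blade.

Immunologists face something similar when they deplete Sec22b to interrupt one delivery route inside dendritic cells. A set of compartments that help prepare antigens can nearly vanish too, possibly through misrouting. If antigen presentation then falters, the intended route may receive more blame than it has earned.

In each case, the experimenter makes one intervention and may be measuring two injuries. Consider now a question from plant science.

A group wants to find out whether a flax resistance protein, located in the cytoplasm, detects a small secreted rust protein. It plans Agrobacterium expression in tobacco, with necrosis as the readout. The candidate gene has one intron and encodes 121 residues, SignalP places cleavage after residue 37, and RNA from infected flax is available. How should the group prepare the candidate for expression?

The natural move is to delete those 37 residues so that the protein stays inside the cell. Secretion is then the intended casualty, like cleavage or delivery above. The unintended one may be stability or recognition, since so long a prediction could include the beginning of the mature protein. A recognised effector would be written off.

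Such a cut can indeed silence an effector that gives strong necrosis with four extra residues or its whole signal peptide. But unlike a normal protease, the unaltered protein is no dependable reference, because an effector can also fail at full length. Neither failure has a known frequency.

The group should therefore amplify the complete spliced coding sequence and make a panel: full length, and deletions of 20, 26, 32 and 37 residues, adding any boundary offered by a second predictor. To delete k residues, place a start codon before coding nucleotide 3k + 1 and keep the native stop. All versions should go into the same vector and be tested with and without the resistance gene, beside a pair known to respond.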